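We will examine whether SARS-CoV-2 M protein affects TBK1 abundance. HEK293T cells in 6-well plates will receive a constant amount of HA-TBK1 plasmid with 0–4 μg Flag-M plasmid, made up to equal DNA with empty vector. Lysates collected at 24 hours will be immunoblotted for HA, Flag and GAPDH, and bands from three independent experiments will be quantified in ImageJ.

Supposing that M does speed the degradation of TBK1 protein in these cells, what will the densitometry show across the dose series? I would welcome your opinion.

If this experiment misled, the likeliest hidden step would be synthesis of HA-TBK1. Empty vector equalizes DNA, but it does not reproduce the burden of making a membrane protein, and stable GAPDH, partly from untransfected cells, would barely register that burden. Competition could appreciably lower HA-TBK1 at 4 μg. However, this acts in the same direction as the assumed degradation, so it could exaggerate the decline without reversing it. Co-transfected GFP would help gauge its size.

Another possibility is that tagged, overexpressed TBK1 behaves differently from the endogenous protein. To hide the effect, the small tag would have to block recognition, or excess TBK1 would have to overwhelm the degradation machinery. Neither is especially likely across a series in which M is also strongly expressed in the same cells, and 24 hours should allow faster turnover to show.

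The densitometry should therefore show HA-TBK1/GAPDH falling progressively from its 0 μg value as Flag-M rises, perhaps levelling off at the highest doses, while GAPDH stays steady. The size of the fall cannot be predicted from the information given. Establishing degradation independently would take a cycloheximide chase or inhibitor rescue, but the planned blot should show the expected dose-dependent loss.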